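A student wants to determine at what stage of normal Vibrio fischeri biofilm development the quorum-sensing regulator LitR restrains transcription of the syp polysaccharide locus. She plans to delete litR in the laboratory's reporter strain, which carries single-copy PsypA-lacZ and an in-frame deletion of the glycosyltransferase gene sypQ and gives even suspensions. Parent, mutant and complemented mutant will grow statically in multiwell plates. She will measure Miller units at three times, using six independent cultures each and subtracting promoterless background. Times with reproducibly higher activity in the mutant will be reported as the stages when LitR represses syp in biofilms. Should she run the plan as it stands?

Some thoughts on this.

The measurement itself looks sound to me. A single-copy reporter avoids plasmid dosage effects, complementation checks the deletion, and six cultures should resolve a twofold change. Stable beta-galactosidase will blur timing somewhat, but should still allow broad comparisons.

What stops me is why the suspensions are even. SypQ is needed to make the Syp polysaccharide, so this strain is convenient precisely because it cannot build the normal cohesive biofilm. Her three times would be culture ages. Could they still stand in for developmental stages?

That depends on whether LitR experiences similar conditions. A suspension holds perhaps a hundred million to a billion cells per millilitre, whereas a packed aggregate can be a hundredfold denser or more. Autoinducer diffuses across ten micrometres in under a second, so tiny clusters may differ little from the surrounding medium. Across a millimetre it takes tens of minutes, so a dense, extended pellicle can build up signal locally while also depleting its own oxygen. LitR production responds to autoinducer, so it could rise earlier in a real biofilm, and its influence on syp could differ in size or even direction. Static incubation doesn't restore that structure, and all three strains share the defect, so none of her controls would reveal it.

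I am confident that the plan measures regulation in cells lacking Syp matrix, though less sure how far the timing would shift. She should not run it as it stands for a claim about biofilm stages. I would build the same three reporter strains with sypQ intact and sample at visibly defined stages, under conditions where the parent forms a biofilm. Because clumps make optical density unreliable, I would lyse the harvested biofilm thoroughly and normalise activity to total protein.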